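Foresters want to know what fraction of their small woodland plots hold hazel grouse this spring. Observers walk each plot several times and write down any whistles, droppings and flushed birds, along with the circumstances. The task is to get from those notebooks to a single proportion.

Let z equal 1, with probability ψ, when a plot is occupied. Occupied plots yield sign s with probability p_s. Empty plots yield it with probability f_s, because droppings linger and whistles cross boundaries. Hence P(y_s = 1 | z) = z·p_s + (1−z)·f_s. Assuming f_s = 0 pushes those errors into ψ.

Separating the rates calls for plots of known state. Therefore split each sign's observations into ambiguous ones, such as a distant whistle, and unambiguous ones, such as a bird watched whistling inside the plot. Only the latter get f = 0, forcing z = 1. Fit all histories jointly to estimate ψ.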